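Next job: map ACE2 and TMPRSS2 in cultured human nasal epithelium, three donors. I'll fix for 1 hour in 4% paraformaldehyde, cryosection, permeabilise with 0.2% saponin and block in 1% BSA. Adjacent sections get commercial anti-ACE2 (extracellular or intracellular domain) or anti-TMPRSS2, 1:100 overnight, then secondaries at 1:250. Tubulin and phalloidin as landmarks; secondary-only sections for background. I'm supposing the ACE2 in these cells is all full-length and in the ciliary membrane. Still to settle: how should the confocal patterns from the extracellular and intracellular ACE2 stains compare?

Secondary-only sections cannot show whether the primaries recognise ACE2 after fixation. However, antibodies against separate domains are unlikely to share an off-target pattern, so this comparison itself provides a useful specificity check. The fixation is routine, and sectioning plus saponin should expose the cytoplasmic tail. In full-length ACE2, the epitopes lie roughly 10–20 nm apart at most, far below confocal resolution of about 200 nm. The two stains should therefore give the same pattern, with apical signal following tubulin-positive cilia above the phalloidin-stained microvilli. Brightness may differ with affinity and epitope access, and adjacent sections will match in distribution rather than cilium for cilium.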